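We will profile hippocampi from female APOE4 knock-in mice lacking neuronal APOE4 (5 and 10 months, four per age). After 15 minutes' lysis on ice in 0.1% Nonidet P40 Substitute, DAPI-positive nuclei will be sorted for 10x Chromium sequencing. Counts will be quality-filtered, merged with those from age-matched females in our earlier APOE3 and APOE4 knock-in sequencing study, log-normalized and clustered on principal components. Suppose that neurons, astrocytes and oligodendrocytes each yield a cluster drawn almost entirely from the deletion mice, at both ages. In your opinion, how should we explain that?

The deciding detail is that all the deletion mice come from the new experiment, while all the comparison mice come from an earlier one. Genotype is completely confounded with batch, including dissection, lysis, sorting, reagent lots, sequencing and possibly read processing. Log-normalization adjusts for total counts per nucleus, but it leaves gene-specific technical differences in place, and principal components readily pick them up.

Such differences can easily be large enough to split clusters. Small changes in lysis and washing alter how much cytoplasmic and ambient RNA accompanies each nucleus, while a different kit version or treatment of intronic reads can shift thousands of genes. These effects reach every cell type at both ages, which is just the pattern described. Removing neuronal APOE4 could certainly affect glia as well, but one would more naturally expect shifted proportions of shared cell states, perhaps towards the APOE3 profile and more strongly with age. Near-total separation from both earlier genotypes in three lineages points more towards processing. Four mice per age cannot resolve this, because they all share the confound.

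I would explain these clusters as a probable batch effect and would not report them as deletion-specific populations. Check whether the same genes distinguish them in all three lineages, especially mitochondrial, ribosomal or ambient neuronal transcripts, and compare counts per nucleus and intronic fractions. Reprocess both sets of raw reads with one pipeline and reference. Integration can help to match cell types, but it cannot tell you which differences were technical and may remove real ones too.

To attribute anything to the deletion, prepare and sequence age-matched APOE4 females without it, ideally littermates, alongside the deletion mice, with genotypes balanced across preparation days. Then compare genotypes within that experiment, using the mouse as the replicate.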